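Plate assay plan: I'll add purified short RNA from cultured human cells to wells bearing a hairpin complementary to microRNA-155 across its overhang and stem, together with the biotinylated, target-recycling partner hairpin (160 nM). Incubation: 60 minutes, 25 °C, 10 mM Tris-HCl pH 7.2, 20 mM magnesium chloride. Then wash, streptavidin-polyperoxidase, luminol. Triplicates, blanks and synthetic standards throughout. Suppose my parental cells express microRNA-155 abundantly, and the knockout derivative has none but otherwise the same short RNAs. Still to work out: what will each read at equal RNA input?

I'll picture this as a microRNA-155 molecule arriving in the well. Purification has stripped away my Argonaute, so I'm free to pair. I spend an hour in 20 mM magnesium, which can promote RNA cleavage, but at pH 7.2 and 25 °C that is far too slow to remove much of me. The magnesium mainly screens charge and helps me hybridize despite the low buffer concentration. Some of my passenger strand may be present, but it is normally much scarcer than I am and could tie up only a small share.

I meet an immobilized hairpin, bind its overhang and open its stem. The newly exposed sequence recruits the biotinylated partner, which displaces me, and I move on to another hairpin. It doesn't matter that I'm eventually washed away, because the record of my visits is the biotinylated duplex left on the plate. That duplex should survive ordinary washing and bind streptavidin-polyperoxidase.

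Now I imagine the knockout well, full of transfer RNAs, small ribosomal RNAs and other microRNAs. Could one of them do my job? To rival an abundant target, it would need to match the overhang and continue pairing through enough of the stem to open it. Chance partial matches mostly fall off, so I expect little contribution. The two hairpins will also react slowly without any trigger, and some conjugate will stick to the well, but the blanks share both backgrounds. These set the detection floor and are unlikely to hide an abundant target.

So I expect the parental RNA to give strong luminescence, clearly above background, and the knockout to read at or near the reagent blank, which will not be zero. The absolute counts depend on input and instrument, and I'd read the parental amount from the synthetic standards, diluting if it reaches their plateau.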